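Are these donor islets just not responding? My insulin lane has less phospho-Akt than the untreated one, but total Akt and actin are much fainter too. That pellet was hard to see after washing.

You can't tell from this blot, but you most likely lost islets during washing. Faint total Akt and actin mean that lane is underloaded, which could hide a real response. Compare phospho-Akt/total Akt between lanes if the bands are clearly above background, and rerun any leftover lysate with matched loading.

Next time, handpick about 100 size-matched islets per condition into low-binding tubes. Wash once in cold PBS, spin at about 200 g for two minutes with the hinge outward, and leave a little liquid behind. Lyse in 30 µL with phosphatase inhibitors.

If the ratio stays flat with equal loading, the islets' own insulin may be raising the baseline. Rest them for two hours serum-free in 3 mM glucose, and include ten minutes of 100 nM IGF-1 before blaming the donor. Some human preparations resist both hormones through mTOR/S6K1 feedback. This varies between labs, so if both fail, check whether 90 minutes of IGF-1 plus the mTOR-damping sensitizer MSDC-0160 (10 to 50 µM) restores the response.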